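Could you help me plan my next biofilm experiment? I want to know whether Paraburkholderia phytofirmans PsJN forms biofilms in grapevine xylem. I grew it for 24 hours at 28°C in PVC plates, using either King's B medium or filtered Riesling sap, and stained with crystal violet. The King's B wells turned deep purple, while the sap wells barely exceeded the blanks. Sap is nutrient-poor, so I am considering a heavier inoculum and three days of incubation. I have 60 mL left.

Test the surface first. Your plan assumes that only growth is limiting, but PVC lacks the cellulose of a vessel wall. Cells that stick in broth may fail to stick in sap, giving a false negative.

Coat glass-bottomed wells with carboxymethyl cellulose–dopamine conjugate at 0, 5, 10 and 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Leave overnight at 37°C and rinse three times. Confirm the layer with Calcofluor White in spare wells.

Inoculate both liquids at OD600 0.1, incubate for 24 hours at 28°C, and measure growth. Give every combination a cell-free blank, because the coating may bind dye.

Drain, stain with 1% crystal violet for 25 minutes, and wash three times. Measure the stained fraction of at least ten fields per condition, repeating with independent cultures. Keep the coating that best separates cultures from blanks.

Coverage on glass can rise roughly sixfold, but the evidence is thin and covers neither PsJN nor coated PVC. If your coverage rises while growth stays similar, the surface was limiting.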